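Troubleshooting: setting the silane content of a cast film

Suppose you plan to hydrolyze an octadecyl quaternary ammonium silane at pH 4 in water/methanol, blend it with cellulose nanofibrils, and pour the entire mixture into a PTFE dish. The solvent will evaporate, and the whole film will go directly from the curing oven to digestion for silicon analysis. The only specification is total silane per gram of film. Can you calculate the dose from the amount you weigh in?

Yes, an ordinary mass balance applies. Acidic treatment becomes a problem when fibrils are separated from the liquid and washed with water before curing. Under those conditions, at least one sort of cellulose nanofibril keeps almost none of this silane at pH 4, and a 24 h reaction at pH 8 is the remedy.

Your film is never drained or washed. Everything enters the dish, and the ammonium silane is a nonvolatile salt that remains as the water and methanol evaporate. Total silicon analysis counts it whether or not it is attached to cellulose.

Multiply the mass of silane solution by its weight fraction, and divide by the silane's molar mass to obtain the moles added. Each mole supplies one mole of silicon. Divide by the final dry film mass to obtain the expected content per gram. Transfer the mixture completely, and digest a film without silane to correct for background silicon.

Keep the hydrolysis at pH 4 and cast the film with the calculated dose.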